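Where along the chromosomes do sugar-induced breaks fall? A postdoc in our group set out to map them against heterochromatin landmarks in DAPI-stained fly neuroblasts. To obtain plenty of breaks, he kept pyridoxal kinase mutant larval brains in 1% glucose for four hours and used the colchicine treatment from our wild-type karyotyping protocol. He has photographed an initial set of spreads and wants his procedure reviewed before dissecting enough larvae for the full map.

The most useful change is to supply tyrosine at 1.7 mM for the whole four hours. Mapping needs many well-arrested metaphases, and a protocol that works for wild type does not fully arrest these mutants in glucose. Something like 40% of their dividing cells hold on to a spindle, and some move into anaphase. With tyrosine, he can expect nearer a fifth to resist.

To make the medium, he should warm 0.7% NaCl and dissolve the poorly soluble tyrosine in it at 0.31 mg/mL. Once it has cooled, he adds fetal bovine serum to 10%. Mutant and wild-type brains each go into 2 mL, with or without 1% glucose, so that all four groups receive tyrosine. After 2.5 hours at 25°C, he adds colchicine to 10 µM without changing dishes. Hypotonic treatment and fixation follow 90 minutes later.

Before assigning positions, he should establish overall damage, aiming for 800 metaphases across eight or more brains in each group. The value for each brain is 100 × aberrations / metaphases. If chromosomes are too shattered to count, he should report the percentage of affected cells for every group.

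Two checks belong in the same run. The first is to assess arrest by noting anaphases and measuring the share of mitotic cells with spindles in parallel brains immunostained for tubulin. This matters especially if his allele differs from the single one known to behave this way. The second is to score extra glucose-treated mutants without tyrosine. Limited evidence suggests that total breakage is unaffected, so he can keep his initial photographs, but he should compare break positions himself before pooling maps.

Pyridoxal phosphate would be a poor substitute, since it aids arrest while preventing the breaks he needs. Raising the colchicine dose or extending the exposure is untested.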